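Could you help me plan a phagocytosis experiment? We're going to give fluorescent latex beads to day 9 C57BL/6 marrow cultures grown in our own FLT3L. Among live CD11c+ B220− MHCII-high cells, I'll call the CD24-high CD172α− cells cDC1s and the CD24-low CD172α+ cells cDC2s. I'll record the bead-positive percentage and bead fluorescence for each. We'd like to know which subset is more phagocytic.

Your cDC2 definition stops at CD172α, without CD115 or CX3CR1. In this type of culture, DC-lineage precursors bearing both markers can make up about half of that gate. They prime naive T cells poorly but ingest more beads than cDC2s, so they would inflate your cDC2 value. The cDC1 gate is already negative for both, which puts the error on just one side of your comparison.

1. After the bead incubation, wash and chill the cells. At 4°C, block Fc receptors for 20 minutes, then stain for 30 with your panel plus CD115, CX3CR1 and CD83.
2. Set the added gates using bead-fed fluorescence-minus-one controls.
3. Record the double-positive share of the cDC2 gate, since its size with your FLT3L preparation is unknown. If it is tiny, confirm that the antibodies stain fresh marrow monocytes and retain your original definition.
4. Otherwise, measure uptake separately in double-positive and double-negative cells, subdividing the latter into mature CD83+ and immature CD83− cDC2s.

Answer your question by comparing cDC1s with CD115− CX3CR1− cDC2s, and list any precursor uptake separately.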